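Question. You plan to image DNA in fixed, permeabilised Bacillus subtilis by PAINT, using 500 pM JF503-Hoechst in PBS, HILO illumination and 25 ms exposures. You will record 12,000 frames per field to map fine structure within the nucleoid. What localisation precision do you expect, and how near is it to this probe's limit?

Model answer. Since binding provides the blinking, the method demands no particular medium, and a default has been used. Yet a dye's brightness can vary with the solution, probably through its immediate surroundings, and fewer photons mean less certain positions. Here PBS may cost photons, so its result could be mistaken for the probe's limit.

In fixed E. coli, this probe gives about 18 nm in PBS but about 12 nm in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0. Binding times stay similar despite the thiol. For Bacillus, those figures are only a guide. I would image the same cells in both buffers at identical settings, with three washes between, and adopt Tris–MEA if photons per frame rise without events shortening.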